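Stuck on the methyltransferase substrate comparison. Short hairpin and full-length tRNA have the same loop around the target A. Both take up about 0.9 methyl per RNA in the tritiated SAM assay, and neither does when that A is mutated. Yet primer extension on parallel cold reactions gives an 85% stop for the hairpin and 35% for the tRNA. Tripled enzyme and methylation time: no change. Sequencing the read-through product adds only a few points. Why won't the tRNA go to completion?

It very probably has gone to completion. Incorporation of 0.9 methyl per RNA, dependent on that A, is your more direct measurement, and the plateau with extra enzyme and time fits. I'd look at why primer extension is under-reporting it, in this order:

- The RT is reading through and inserting the correct T. Those products look unmodified by sequencing too, so adding mismatches won't recover them. An identical loop doesn't guarantee identical bypass, because the surrounding structure and priming differ. Try AMV RT, less enzyme, a 10 minute extension and lower dNTPs.
- Something is inflating the full-length band. Leftover transcription template gives a perfect, unmodified product, so DNase-treat and gel-purify the tRNA, and check whether an RNase-treated sample still gives a band. If you label with dNTPs or stain the gel, longer products are also brighter, so switch to an end-labelled primer.
- The tRNA workup is converting m1A to m6A, which keeps the methyl but doesn't stop RT. This mainly matters if the tRNA gets harsher denaturation than the hairpin. Keep it near neutral pH and anneal briefly, around 65°C for two or three minutes.

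The quickest test is to take one methylated batch of each substrate and extend at 500, 50 and 5 µM dNTPs, with unmethylated RNA alongside at every concentration, since low dNTPs also cause natural pauses. Calculate the stop as a fraction of itself plus all longer products. If the tRNA's methylation-dependent stop climbs towards the hairpin's, you have your answer.

If it doesn't move, digest the actual cold reactions to nucleosides and run LC-MS with m1A and m6A standards. About 0.9 m1A confirms a readout problem, substantial m6A indicates rearrangement, and only a low total would send me back to compare SAM and tRNA folding between the hot and cold reactions.

For the substrate comparison itself, use tritium initial rates, since endpoints can hide a large preference. If you need primer extension routinely, calibrate each substrate with mixtures of methylated and unmethylated RNA.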